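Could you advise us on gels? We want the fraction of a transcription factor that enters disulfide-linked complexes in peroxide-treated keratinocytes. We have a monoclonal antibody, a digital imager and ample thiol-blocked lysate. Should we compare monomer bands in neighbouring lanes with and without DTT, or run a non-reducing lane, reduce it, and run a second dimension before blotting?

Your first option compares differently modified molecules through a single binding site, and a covered site reads as missing protein. Microscopists meet this when an antibody overlooks its target inside nuclear bodies, possibly through masking or poor penetration. If oxidation obscures your epitope, you will count hidden monomer as complex.

I'd take the second option, the diagonal gel. With oxidised MITF, the monomer band can vanish and return with DTT although most of the protein never joined the upper bands. For your factor that is only a suspicion, which reduction after separation should settle. Start the strip in 500 mM DTT at 65 °C for 15 minutes, titrating until recovery plateaus. Then estimate complexes as C/(C + D), where C is signal released from larger species and D is monomer on the diagonal.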